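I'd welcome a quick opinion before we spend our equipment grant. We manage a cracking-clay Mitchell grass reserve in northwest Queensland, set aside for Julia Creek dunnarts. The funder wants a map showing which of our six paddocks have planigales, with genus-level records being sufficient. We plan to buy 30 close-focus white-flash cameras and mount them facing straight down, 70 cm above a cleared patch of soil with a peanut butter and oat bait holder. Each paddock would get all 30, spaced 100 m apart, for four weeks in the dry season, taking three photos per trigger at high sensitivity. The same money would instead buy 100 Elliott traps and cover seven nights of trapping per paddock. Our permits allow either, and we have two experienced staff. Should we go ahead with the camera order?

Let's start with whether a camera will notice a planigale, since the smallest weigh only about five grams. The sensor needs a moving thermal contrast, and sun-heated clay could mask so small an animal. But we are working at just 70 cm, over cleared ground, at high sensitivity, and planigales are active largely at night, when dry-season soil cools. Their size counts more heavily against Elliott traps, whose treadles may not trip under so little weight.

Next we need to tell them from young dunnarts and house mice. A close-focus, white-flash photograph from above shows the flat, triangular head and body proportions well, and we get three chances per trigger. Separating planigale species could be difficult and might require animals in the hand, but the funder only wants the genus, so that objection falls away.

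Could they stay down the cracks, or ignore the bait? They shelter and hunt in cracks but also forage on the surface, and although they eat invertebrates, we only need one to pass or investigate. A trap asks more of the same animal. Spacing of 100 m will miss individuals, but we are mapping paddocks, and each gets 840 camera nights against 700 trap nights, without two people having to clear 100 traps every dawn.

Finally, six paddocks at four weeks each take 24 weeks, plus moves. That fits the dry season, although a late start would risk poorer detection in the last paddocks as nights warm. Surveying in sequence would complicate a comparison of abundance, but matters much less for a map of where planigales were and were not detected.

We can be fairly confident that cameras are the better purchase, so go ahead with the order. Start the rotation as soon as the ground is accessible after the wet, so that we finish before the worst heat.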